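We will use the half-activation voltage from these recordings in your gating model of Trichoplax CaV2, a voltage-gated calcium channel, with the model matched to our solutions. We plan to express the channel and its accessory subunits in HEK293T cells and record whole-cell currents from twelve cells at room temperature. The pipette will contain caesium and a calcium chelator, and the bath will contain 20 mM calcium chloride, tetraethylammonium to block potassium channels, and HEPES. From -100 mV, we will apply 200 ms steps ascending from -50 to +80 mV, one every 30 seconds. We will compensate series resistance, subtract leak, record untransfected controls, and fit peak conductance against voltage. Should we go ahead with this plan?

Calcium at 20 mM carries the current, but it also screens negative charges on the outer membrane surface. The voltage sensors then need more depolarization to move, so half-activation will be more positive than in low calcium. That would matter if the number were transferred to another solution, but my model will match this bath, so the shift belongs in it. The same holds for any influence of tetraethylammonium or HEPES on gating.

The 200 ms steps will inactivate channels as well as open them. Because the steps ascend, incomplete recovery could selectively shrink the later currents and pull the fitted midpoint negative. However, each pulse is followed by almost 30 seconds at -100 mV. Even if I allow a slow recovery time constant of ten seconds, that gives three time constants, or about 95% recovery. The chelator also limits calcium accumulation, and the cell spends under 1% of its time depolarized. The long intervals allow some time for rundown, but with 10 mV increments, for example, the rising part of the curve would be crossed in two or three minutes, so gradual loss should barely move its midpoint.

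Caesium suppresses potassium currents, yet it can also flow outward through calcium channels at strongly positive voltages, affecting the apparent reversal potential. Conductance is current divided by driving force, so the points nearest reversal are the least certain. With 20 mM calcium outside and very little inside, though, reversal should lie well above the steep region that determines half-activation.

The high calcium could also enlarge currents enough to create a voltage error. One nanoampere through five megohms gives 5 mV, which 80% compensation reduces to 1 mV. That is small beside an activation curve spanning tens of millivolts, and the untransfected controls will reveal any contribution from native currents.

I am fairly confident that these recordings will give a half-activation voltage suitable for a model matched to your solutions. Go ahead as planned.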